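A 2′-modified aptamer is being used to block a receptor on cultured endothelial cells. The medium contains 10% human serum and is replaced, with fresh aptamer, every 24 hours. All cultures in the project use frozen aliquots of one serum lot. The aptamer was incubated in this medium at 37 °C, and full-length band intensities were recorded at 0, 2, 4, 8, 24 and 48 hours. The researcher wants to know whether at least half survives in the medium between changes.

Start with how the band fades. When nucleases are not saturated, each intact molecule has a roughly constant chance of being cut per unit time. The intact fraction F therefore obeys dF/dt = −kF, which gives F = exp(−kt) and a half-life of 0.693/k.

The constant k reflects both the aptamer and the serum. That causes trouble when one serum stands in for future patients, because half-lives can differ more than tenfold between human sera. Such a decision calls for several sera and a clinically validated comparator.

Here, every culture receives the same lot that was tested, at the same dilution. The measured k already describes the medium of interest, and the 24-hour requirement comes directly from the feeding schedule. A single serum and a fixed threshold are appropriate.

Divide each band intensity by the time-zero value and fit the exponential. Requiring F to be at least 0.5 at 24 hours means that k must not exceed about 0.029 per hour. If replicate incubations meet that limit, keep the daily changes. Otherwise, replenish the aptamer more often.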